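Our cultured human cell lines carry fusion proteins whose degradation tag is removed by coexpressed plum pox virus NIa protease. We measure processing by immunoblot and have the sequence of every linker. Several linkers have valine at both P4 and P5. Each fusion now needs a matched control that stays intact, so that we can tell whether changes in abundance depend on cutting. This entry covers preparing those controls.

1. Draft the P1 glutamine-to-alanine mutant and write out P8 through P3′. Inspect this mutated version, because the substitution itself may create a site.
2. Move the cut one and two residues in both directions. Flag valine at P4 paired with alanine, serine, glycine or threonine at P1′, even without a P1 glutamine, since NIa sometimes tolerates other residues there.
3. Look hardest at linkers with a P5 valine. One residue upstream, it becomes P4 and the new alanine becomes P1′, so the usual control may still be processed.
4. If that register fits, change both P2 and P1 to alanine and rescan. The extra change replaces the shifted P1. If nothing is flagged, start with the single substitution.
5. Blot wild-type, single and double versions with active and inactive protease. Tag both ends, because the piece carrying the degradation tag may vanish. Accept only controls without detectable fragments.

Do not skip the blot. The shift is inferred from one plant protein, and the double substitution has been shown to protect only against turnip mosaic protease.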